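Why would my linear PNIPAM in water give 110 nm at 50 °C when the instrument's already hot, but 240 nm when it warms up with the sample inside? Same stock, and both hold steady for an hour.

This is a normal heating rate effect. Above about 32 °C, linear PNIPAM collapses and clusters into multichain particles called mesoglobules, whose size depends on how quickly you cross the transition.

- In the hot instrument, chains collapse before meeting many neighbours, giving smaller particles.
- During gradual warming, they have longer to associate and entangle, giving larger ones.

Once dense, the globules barely merge or exchange chains, so both sizes hold steady without being at equilibrium.

To confirm, refrigerate the 240 nm sample for 30 minutes to redissolve it, then put it into the hot holder. It should read near 110 nm. For reproducible results, fix the concentration, volume, starting temperature and heating method, and report them with the size.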